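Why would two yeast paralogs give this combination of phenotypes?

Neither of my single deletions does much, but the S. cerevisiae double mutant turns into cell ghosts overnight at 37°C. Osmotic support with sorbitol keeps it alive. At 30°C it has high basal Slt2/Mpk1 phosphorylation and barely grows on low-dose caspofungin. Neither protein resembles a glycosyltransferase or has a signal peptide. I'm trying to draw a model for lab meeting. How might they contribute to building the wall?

Ghosts appear when turgor exceeds what the wall can hold, and Mpk1 responds to the strain well before that. Your proteins could affect either side of the balance. Cells unable to shed glycerol become overpressurized and survive by adding wall material, which explains why caspofungin hurts them and sorbitol helps. Draw both models until you have tested them.

The most telling experiment is to shut off glycerol production. Knock out GPD1 plus GPD2 in your double mutant, since one alone may do too little, and see whether ghosts, drug sensitivity and basal phosphorylation subside.

Pair that with intracellular glycerol per OD from unstressed cells, taking fps1Δ as your positive control. Then challenge washed, exponentially growing cells with 150 µg/ml Zymolyase 20T in water, starting around A600 0.7. Follow relative absorbance against wild-type and water-only controls.

A suppressible, glycerol-rich, slowly digested mutant suggests that your paralogs control glycerol. An unsuppressed, quickly digested one with normal glycerol suggests wall construction. It isn't known how often pressure is the answer, so insist that the results agree.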